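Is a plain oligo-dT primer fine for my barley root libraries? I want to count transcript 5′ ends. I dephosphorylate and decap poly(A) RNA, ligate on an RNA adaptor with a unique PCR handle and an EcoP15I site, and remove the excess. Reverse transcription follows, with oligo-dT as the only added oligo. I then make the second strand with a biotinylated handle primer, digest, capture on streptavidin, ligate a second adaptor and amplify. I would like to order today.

Your handle is attached by RNA ligation, so reverse transcription contains no template-switching oligo. When one is present, unmodified oligo-dT can yield byproducts containing its own sequence, possibly because the enzyme copies the primer and then switches onto the handle-bearing oligo. In those libraries, limited evidence supports putting 5′ biotin-TEG on both oligos, despite the later streptavidin capture. Your reaction has no such oligo to switch onto, so that reason for modifying the primer is absent. Order plain oligo-dT, keep the biotin on your second-strand primer, and proceed as planned.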